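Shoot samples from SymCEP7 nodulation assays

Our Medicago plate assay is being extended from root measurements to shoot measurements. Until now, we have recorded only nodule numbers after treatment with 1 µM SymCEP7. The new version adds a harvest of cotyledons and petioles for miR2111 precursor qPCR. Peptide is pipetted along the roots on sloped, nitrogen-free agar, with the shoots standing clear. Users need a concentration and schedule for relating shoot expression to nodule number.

Keep the usual 1 µM and begin at least 48 hours before inoculation. The concentration needs resetting when peptide is placed directly on shoots, where it bypasses the root barrier and 1 µM inhibits nodulation. Here the shoots are only being sampled, and the peptide still enters through the roots.

1. Treat roots with peptide or water, using about 24 plants per group for counting and extra plants for RNA. Separate sets are needed because the harvest is destructive.

2. Keep the plates sloped as normal, so the liquid stays on the roots and delivery matches earlier assays.

3. Wait two days before adding rhizobia, because the peptide takes roughly that long to reach the root vasculature.

4. Collect treated and control shoots together at each sampling time and freeze them immediately. This prevents age and time of day from confounding expression.

5. Score nodules on the remaining plants at an early time and at 14 days, to capture both onset and number.

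6. Compare both readouts with water, and repeat with fresh seedlings to check reproducibility.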